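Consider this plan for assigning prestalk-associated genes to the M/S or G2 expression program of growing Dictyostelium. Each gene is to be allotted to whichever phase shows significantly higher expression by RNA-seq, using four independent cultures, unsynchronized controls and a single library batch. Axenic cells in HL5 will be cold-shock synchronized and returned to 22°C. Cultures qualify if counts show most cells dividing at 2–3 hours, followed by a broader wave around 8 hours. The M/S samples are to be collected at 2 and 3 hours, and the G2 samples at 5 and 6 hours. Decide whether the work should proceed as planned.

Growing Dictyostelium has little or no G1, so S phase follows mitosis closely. Pooling those phases is reasonable, but does visible division mark the time of their transcripts? Cells make division machinery before they use it, so 5–6 hours might capture preparation for the second wave. The samples at 2–3 hours come from cells that are finishing division and may still be recovering from cold. Neither replication nor correct counts would expose wrong labels, and thinking it through cannot establish where the RNA peaks really lie.

Experimental evidence, from a slender base, points to a real risk of reversal. Growth transcripts characteristic of G2 can peak around 3 hours, and M/S transcripts at 5–7 hours, fading by the time the second wave is visible.

The work should not proceed with the planned windows. Take hourly RNA samples through 10 hours, and use those empirical timings as provisional labels, excluding 0–2 hours from the comparison. Check which hours are enriched for M/S and G2 markers identified separately in unperturbed single cells, and assign the prestalk genes using only the windows that this check supports.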